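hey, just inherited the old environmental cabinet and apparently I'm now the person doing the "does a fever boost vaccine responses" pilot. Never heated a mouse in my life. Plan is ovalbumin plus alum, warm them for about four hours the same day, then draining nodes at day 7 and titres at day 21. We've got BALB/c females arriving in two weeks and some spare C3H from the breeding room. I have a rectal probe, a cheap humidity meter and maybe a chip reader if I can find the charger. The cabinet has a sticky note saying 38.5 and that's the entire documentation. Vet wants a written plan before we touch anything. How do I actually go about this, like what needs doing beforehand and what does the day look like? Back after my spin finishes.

Run a pilot first, because 38.5 is presumably the air setting, and you need mice at 39 to 40 °C. It suits B6, but some strains need about 5 °C less.

1. Give the vet your monitoring plan and stopping rules: remove and cool at 40.5 °C, or for sprawling or laboured breathing. Confirm your approval covers heating.
2. Check cage-level temperature, ventilation and humidity (ideally under 50%).
3. Find that charger. Acclimatise the BALB/c for a week, chip them and allow another week.
4. Pilot four BALB/c, starting at 33.5 °C as a precaution. Read every five minutes and raise by 0.5 to 1 °C only when they level off below target. C3H are fine for handling practice, but their settings may not transfer.
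5. On the day, preheat, weigh, immunise, give 0.5 ml warm saline subcutaneously and read temperatures every 10 to 15 minutes. Count four hours from 39 °C, then watch recovery and reweigh.

Include identically handled unheated controls, with separate cohorts for days 7 and 21, about eight per group.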